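Magnetic beads coated with the antibody ACSA-2 are meant to pull astrocytes out of dissociated brain. From juvenile mouse forebrain they also bring many cells of the myelin-forming lineage, probably because some carry the same antigen. The passengers' RNA is then read as astrocyte RNA.

In zebrafish larvae, a red reporter used to count macrophages also lights up some neutrophils at tail wounds. A drug that holds back only neutrophils can therefore seem to reduce macrophage recruitment.

Both labels are trusted to name one cell type, and both pass off a second type's behaviour as the first's.

Exercise.

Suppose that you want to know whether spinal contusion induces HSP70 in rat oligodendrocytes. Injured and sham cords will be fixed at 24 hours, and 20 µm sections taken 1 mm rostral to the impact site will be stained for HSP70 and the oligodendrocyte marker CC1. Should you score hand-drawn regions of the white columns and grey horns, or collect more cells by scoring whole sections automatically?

Solution. Identity here depends on one label, applied to tissue in an altered state. A label is known to be exclusive only where someone has checked, and elsewhere it may admit other cells.

CC1 corresponds to the beads and the red reporter, and the likely passengers are neurons. In mice, grey matter neurons near a contusion can become CC1-positive by 24 hours, although the marker still works in sham grey matter and injured white matter. The evidence is thin, and in rats this is only a suspicion. If it holds, a whole-section score could present neuronal HSP70 as an oligodendrocyte response.

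Choose the drawn regions, and use white matter as the more reliable test. Unwanted cells cannot be removed from a section as they can from a suspension, so identify them instead. Add the neuronal marker NeuN, and compare its overlap with CC1 in injured and sham rats. In grey matter, accept only CC1-positive cells with nuclear SOX10, a marker of the oligodendrocyte lineage, and recalculate HSP70 positivity for each animal.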